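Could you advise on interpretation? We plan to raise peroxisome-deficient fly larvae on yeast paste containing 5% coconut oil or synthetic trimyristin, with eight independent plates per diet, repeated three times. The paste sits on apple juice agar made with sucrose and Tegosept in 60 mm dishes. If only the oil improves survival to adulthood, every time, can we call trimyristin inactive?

Most people would fear a chance miss, but your replication makes that unlikely for any sizeable rescue. What repetition can't expose is a condition common to all plates that affects treatments unequally. When that condition taxes the very function you hope to restore, a treatment with mild side effects can show no net gain.

Your Tegosept, or nipagin, can harm mitochondria, and these mutants' mitochondria are already impaired. The synthetic fat probably adds some stress of its own, although that mechanism is untested. The error would be a thoroughly reproducible false negative.

So no, because nipagin in the agar can conceal the entire benefit of this fat even while coconut oil works. Pour fresh plates with and without it. On both, give mutants and healthy larvae plain paste, trimyristin or oil, keeping dose and delivery fixed and recording microbial growth. Watch for even slight losses among healthy larvae. For each agar, subtract survival on plain paste from survival on trimyristin. A clearly larger gain without Tegosept would indicate masking.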